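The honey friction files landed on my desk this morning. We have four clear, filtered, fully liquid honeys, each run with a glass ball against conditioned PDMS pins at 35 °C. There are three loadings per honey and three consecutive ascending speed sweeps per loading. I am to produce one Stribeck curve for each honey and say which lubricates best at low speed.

Can I treat the three sweeps of a loading as repeat readings of one material? With a cheese spread I would hesitate. Sliding seems to merge its fat droplets into a lasting film, which lowers friction on subsequent passes by an amount that depends on the recipe. There I would build the curve from first sweeps alone.

These samples are liquid honey, essentially concentrated sugar solutions. They have no fat droplets to merge and no emulsion to break, and the pins were already conditioned. Keeping only first sweeps would waste two thirds of my readings, so ordinary averaging will do.

I will overlay the traces as usual to catch temperature drift or a poor loading. At each speed I will average the three sweeps within a loading, then take the mean and standard deviation across loadings. My n is three, since sweeps on one loading are not independent. Finally, I will plot the four curves together and compare them at the same low speeds, bearing in mind that viscosity may explain much of any gap.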